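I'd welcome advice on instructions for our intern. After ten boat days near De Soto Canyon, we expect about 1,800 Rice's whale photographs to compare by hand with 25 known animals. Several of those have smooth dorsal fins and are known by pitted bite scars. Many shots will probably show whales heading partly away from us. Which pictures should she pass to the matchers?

Have her pass along anything with a readable fin or body feature, whatever the heading or distance. Healed cookiecutter pits can show well on a whale angling away, so the customary side-on filter could cost you resightings of your smooth-finned animals. She should record focus and contrast apart from how the fin is presented, and inspect the flank before setting a picture aside. Accept an identification when two matchers concur and one feature is conspicuous, and insist on multiple body marks for every smooth-finned whale.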